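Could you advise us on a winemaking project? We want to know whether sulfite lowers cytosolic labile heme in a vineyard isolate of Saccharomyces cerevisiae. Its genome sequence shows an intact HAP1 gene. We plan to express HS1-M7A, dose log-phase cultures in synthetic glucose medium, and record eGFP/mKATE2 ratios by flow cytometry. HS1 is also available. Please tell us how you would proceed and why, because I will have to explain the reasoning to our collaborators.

Calibrate both sensors first. M7A's familiar 20-60% occupancy belongs to Hap1-defective S288C strains. With functional Hap1 it is often nearly empty, so a decrease could go unseen, although it sometimes reaches 40%. The pattern isn't established for vineyard isolates.

The higher S288C occupancy is known to come from losing Hap1's transcriptional activity. The steps after that are unsettled. Reduced cytosolic catalase might let peroxide mobilize heme, but other protein or metabolic changes could be responsible.

For each sensor, prepare empty cells by 14-16 hours of growth in 500 μM succinylacetone. Prepare full cells with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C, then wash. Convert untreated ratios to occupancy, (R − R_empty)/(R_full − R_empty), on two separate days.

Keep M7A if it clears both limits by more than replicate noise. If both look empty, check calibration and total heme. If only M7A is empty and HS1 is well loaded, try HS1. Its advantage is an inference, so adopt it for sulfite once it responds to lower succinylacetone doses.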